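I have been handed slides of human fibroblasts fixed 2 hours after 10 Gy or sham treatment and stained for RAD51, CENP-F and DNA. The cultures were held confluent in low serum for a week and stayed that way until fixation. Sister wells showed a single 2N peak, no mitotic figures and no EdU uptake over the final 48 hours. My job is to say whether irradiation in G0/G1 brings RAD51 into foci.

Could the phase at fixation differ from the phase at exposure? That happens in cycling cultures, where cells irradiated in G2 or mitosis divide and pass damage to G1 daughters, and it calls for a parallel culture with mitosis blocked. These cultures are verified as nondividing, however, so there was no such population to come through. No block is needed.

I will score about 200 CENP-F-negative, 2N nuclei per condition in each replicate, subtract the sham RAD51-positive fraction from the irradiated fraction, and report the difference as the G0/G1 response.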